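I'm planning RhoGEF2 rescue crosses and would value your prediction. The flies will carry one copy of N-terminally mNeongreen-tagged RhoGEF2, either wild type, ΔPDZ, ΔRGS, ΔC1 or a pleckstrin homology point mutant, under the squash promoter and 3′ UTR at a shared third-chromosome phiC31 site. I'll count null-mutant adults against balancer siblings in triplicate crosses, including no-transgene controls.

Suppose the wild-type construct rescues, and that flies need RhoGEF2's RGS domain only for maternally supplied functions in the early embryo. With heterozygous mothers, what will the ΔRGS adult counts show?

The obvious expectation is that ΔRGS will rescue. Heterozygous mothers load their eggs with normal RhoGEF2, which covers the early period when the RGS domain is needed. By the time that supply runs out, the domain is dispensable and the transgene can do the remaining work.

Could a difference in expression undo that? ΔRGS would have to be so much scarcer than the wild-type protein that one copy fell below the level needed for survival. But the constructs share their promoter, 3′ UTR, tag and landing site, so transcript levels should be similar. That leaves protein stability, and cleanly removing a separately folded domain gives no particular reason to expect a severe loss. A modest difference is unlikely to move adult counts.

So the first expectation holds. Null adults carrying ΔRGS should appear about as often as those with the wild-type construct, while no-transgene controls give essentially none. With both parents balanced, full rescue means roughly one null adult per two balancer siblings among transgene carriers, because balancer homozygotes die.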